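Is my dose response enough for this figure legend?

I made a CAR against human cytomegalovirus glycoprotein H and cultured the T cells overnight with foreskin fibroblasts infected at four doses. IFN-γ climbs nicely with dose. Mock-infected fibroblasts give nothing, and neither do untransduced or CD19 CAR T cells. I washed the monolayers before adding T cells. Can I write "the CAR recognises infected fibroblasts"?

Not yet. Glycoprotein H is also in the viral envelope, and free virions can trigger a CAR. Heavily infected wells release more virions, so your curve could appear even if the T cells ignored the fibroblasts. Your controls would be negative either way, and washing misses progeny released overnight.

Leave the fibroblasts out. Give 50,000 T cells purified virions at zero and 0.5–8 infectious units per cell, and measure IFN-γ at 24 hours. Run all three T cell populations, with anti-CD3/CD28 as the positive control. If only your CAR responds to virus, it recognises virions. Evidence across CARs is limited, so yours could go either way.

Next, quantify virus in your infected-culture supernatants by qPCR and compare cocultures with virion-only wells at matched genome counts. Similar IFN-γ means particles could explain the curve. Don't subtract, since the stimuli may not be additive.

Your legend needs separate support, such as glycoprotein H staining on unpermeabilised fibroblasts together with specific lysis. Until then, write "a response to cell-associated antigen, virion-associated antigen or both".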